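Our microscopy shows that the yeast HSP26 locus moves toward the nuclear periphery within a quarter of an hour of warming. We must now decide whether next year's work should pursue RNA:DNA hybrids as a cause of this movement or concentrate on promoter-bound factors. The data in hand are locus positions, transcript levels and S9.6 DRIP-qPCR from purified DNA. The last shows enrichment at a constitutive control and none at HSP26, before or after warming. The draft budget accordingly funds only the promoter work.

The decision will be deferred, because hybrids have not been excluded. DRIP can fail at suddenly induced genes while detecting hybrids elsewhere, probably because the induced ones decay during DNA preparation. We will remeasure by R-ChIP, whose essential feature is fixation in the culture itself.

1. Maintain strains carrying tet-off FLAG-tagged RNase H1 or empty vector in 5 µg/mL doxycycline, withdrawing it 16 hours before harvest.
2. Grow both at 25 °C to OD600 0.5. Leave half unshifted. Mix the rest with an equal volume of 49 °C medium and keep at 37 °C for 15 minutes.
3. Without pelleting or cooling, fix 20 OD units for 10 minutes in 1% formaldehyde and 100 mM potassium phosphate, pH 7.5. Quench with 0.27 M glycine, wash cold and freeze.
4. Bead-beat in 1 mL lysis buffer (50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate, protease inhibitors). Sonicate, spin for five minutes at 2,500 × g and set aside 2% of the supernatant as input.
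5. Bind the remainder to 25 µL anti-FLAG agarose overnight at 4 °C. Wash twice each in lysis buffer, that buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then once in TE.
6. Elute in TE with 1% SDS at 65 °C for 10 minutes. Add proteinase K and 250 mM NaCl, incubate at 42 °C for one hour and 65 °C for 30 minutes, and purify.
7. Run qPCR and estimate percent input as 2 × 2^(Ct_input − Ct_IP), without scaling to constitutive genes, which warming can repress.

Hybrids will remain a candidate if HSP26 signal rises on warming and exceeds both intergenic DNA and the warmed empty-vector control, which captures artifacts of heavy transcription.

Evidence that this approach generalizes across genes is thin, binding is an indirect readout, and excess enzyme can remove some hybrids. Before allocating funds, we will therefore also test whether movement strengthens in a hybrid-accumulating THO mutant and weakens with RNase H1 overexpression. Agreement between occupancy and these tests will justify funding the hybrid work.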